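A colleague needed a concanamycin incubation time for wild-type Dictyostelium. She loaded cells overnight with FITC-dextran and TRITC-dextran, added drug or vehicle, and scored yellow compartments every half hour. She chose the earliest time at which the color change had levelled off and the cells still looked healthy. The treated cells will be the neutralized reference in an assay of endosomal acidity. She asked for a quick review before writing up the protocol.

Her choice is sound. Exposure needs an upper limit from an autophagy-null strain when extra GFP-Atg8 puncta are read as autophagic flux, because the drug can also produce puncta unrelated to autophagy. Here the cells are a reference for acidity, and the dextrans report the very neutralization she wants. Nothing is being attributed to autophagosomes, so a null strain would have nothing to rule out. She should keep the time she picked, include a vehicle control in each run, and write up the protocol.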